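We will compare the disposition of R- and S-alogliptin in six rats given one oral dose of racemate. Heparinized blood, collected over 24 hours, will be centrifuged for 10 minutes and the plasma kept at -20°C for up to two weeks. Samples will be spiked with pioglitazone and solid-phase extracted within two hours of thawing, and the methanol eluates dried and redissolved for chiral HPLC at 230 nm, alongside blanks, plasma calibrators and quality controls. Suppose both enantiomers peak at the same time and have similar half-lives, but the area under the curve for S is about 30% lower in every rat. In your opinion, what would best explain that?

The best explanation is lower oral bioavailability of S, through less complete absorption or greater first-pass loss.

Each rat receives equal doses of both enantiomers, so the gap must reflect bioavailability or clearance. Faster clearance alone would shorten the half-life of S, and matching peak times suggest similar absorption rates. That points to a smaller fraction reaching the circulation. Weaker plasma binding could give the same pattern if it raised clearance and distribution volume together by roughly 40%, which an intravenous dose would distinguish.

Could loss during storage or handling produce the gap? It would have to remove 30% of S relative to R in the same tube. Ordinary chemical breakdown affects enantiomers equally, leaving their ratio intact. Plasma enzymes can discriminate, but alogliptin is metabolically quite stable, and two weeks frozen plus two hours thawed gives them little opportunity. Degradation is therefore not a credible cause, and the consistent difference across six rats supports truly lower exposure to S.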